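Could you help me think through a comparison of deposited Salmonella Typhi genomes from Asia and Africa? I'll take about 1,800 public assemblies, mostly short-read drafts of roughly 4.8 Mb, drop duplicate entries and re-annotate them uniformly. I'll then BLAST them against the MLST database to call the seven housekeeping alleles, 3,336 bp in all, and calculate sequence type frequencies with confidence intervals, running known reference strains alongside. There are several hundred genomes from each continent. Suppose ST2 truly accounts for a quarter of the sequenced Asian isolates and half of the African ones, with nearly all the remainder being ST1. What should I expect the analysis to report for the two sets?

Each housekeeping locus passes from a cultured isolate through fragmentation, sequencing and assembly before BLAST encounters it. These genes change far too slowly for ordinary culture or storage to alter the type, and re-annotation leaves their bases untouched. The main opportunity for loss comes at assembly, when a contig might end inside a locus.

The seven targets occupy about 0.07% of the genome. With roughly 100 randomly placed breaks, about 7% of assemblies would have an interrupted target. Real breaks cluster at repeats such as rRNA operons and insertion sequences, whereas these targets are short, single-copy sequences, so the likely loss is a few percent or less. Even a 7% loss would merely widen the intervals unless it depended on sequence type, and nearly identical alleles should assemble equally well. Erasing a 25-point difference would require large and strongly selective losses.

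The locus must then be matched correctly. ST1 and ST2 differ at just one of the seven loci, hemD, so a partial match missing the distinguishing position could be misassigned. Requiring full-length, exact matches and reporting the rest as unassigned or potentially novel prevents this. Consensus errors at that particular position should be rare, and the reference strains will check the calling procedure.

The analysis should report about 25% ST2 and nearly 75% ST1 for Asia, and about 50% ST2 and nearly 50% ST1 for Africa, with a few other types and untypeable assemblies. With, for example, 500 genomes per continent, the 95% intervals would be roughly four percentage points either side, leaving the sets clearly separated. These figures describe the deposited isolates, whose sampling need not represent all typhoid infections on either continent.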